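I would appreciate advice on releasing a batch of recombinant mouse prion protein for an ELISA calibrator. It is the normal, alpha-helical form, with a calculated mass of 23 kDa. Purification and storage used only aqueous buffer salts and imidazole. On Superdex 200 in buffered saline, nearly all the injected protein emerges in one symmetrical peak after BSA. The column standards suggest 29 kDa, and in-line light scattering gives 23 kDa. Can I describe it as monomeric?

Yes, you can. Late elution is misleading when detergent-treated prions enter detergent-free buffer, where they apparently cling to the column until micelles release them near BSA. The micelles can dominate scattering too, so such samples need sedimentation. Protease-resistant particles from late-disease brain are mostly hundreds of kilodaltons or more, whereas early-infection or freshly amplified material can be mainly small oligomers. Reports differ among labs, so check directly if you ever size those materials.

Your protein has never encountered detergent. There are no micelles to release it or contribute scattering, and you can finish the usual analysis.

1. Confirm the detector calibration with your BSA monomer peak.
2. Check that the calculated mass stays level across the sample peak.
3. Divide the measured mass by the subunit mass. Here, 23/23 gives one subunit per particle.
4. Record the buffer, loading concentration, recovery and standards.

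The slightly higher column estimate is reasonable for a protein with a flexible tail. Describe the batch as monomeric under the conditions tested.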